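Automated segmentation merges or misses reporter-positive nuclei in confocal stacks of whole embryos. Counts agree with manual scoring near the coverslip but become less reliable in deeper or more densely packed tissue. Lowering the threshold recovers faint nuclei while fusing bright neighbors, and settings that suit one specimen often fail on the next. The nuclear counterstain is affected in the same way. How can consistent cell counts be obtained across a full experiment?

The main problem is most likely loss of signal and resolution with depth, since the counterstain suffers too. No single threshold can handle that, so improve the stacks first and then segment by shape.

For fixed embryos, scattering and refractive index mismatch are the first things to address. Clear them with a method compatible with your reporter, and match the objective to the medium, such as glycerol immersion for a glycerol-based mount. Use spacers to avoid squashing them. Ramp laser power with depth without saturating bright nuclei, and use a far-red counterstain if possible. For live embryos, use water or silicone immersion. Undersampling also merges neighbors, so start with a pinhole of one Airy unit, pixels around 0.3 micrometers and z steps of 0.5 to 1 micrometer.

As a quick check, image one embryo from both sides. If the bad region improves when it is near the coverslip, the problem is optical. If nuclei look distinct by eye but still merge, it is the segmentation. If shallow planes are dimmer on a repeat scan, reduce bleaching too.

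Segment the counterstain in 3D with StarDist or Cellpose, normalizing intensity per stack and supplying the correct voxel dimensions. Train on corrected crops that include deep, crowded tissue from several embryos. Local thresholding with a seeded watershed is a reasonable alternative for less crowded specimens. Then measure the reporter inside each mask, subtract background and divide by the counterstain to partly offset depth. Set the positive cutoff using reporter-negative embryos.

Validate against blind manual counts in shallow, middle and deep regions from each condition, using embryos left out of training. Score merges and misses separately from splits, since they can cancel in the totals, then freeze the pipeline. If deep nuclei remain inseparable by eye, move to two-photon or multiview light-sheet imaging, or count the same well-resolved anatomical region in every embryo.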